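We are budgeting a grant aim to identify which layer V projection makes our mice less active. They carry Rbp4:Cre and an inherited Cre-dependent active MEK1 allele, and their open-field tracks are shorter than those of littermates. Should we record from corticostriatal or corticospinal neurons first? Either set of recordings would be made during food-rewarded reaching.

Establish that the effect is cortical before funding either. Your driver also recombines in liver, which active MEK1 enlarges, so the inactivity could be systemic. That possibility is untested, and littermates cannot exclude it. Make the first experiment local cortical delivery of Cre-dependent active MEK1, and pursue projections if distance still falls.

For any reaching in the existing cross, avoid chronic rationing, since even mild restriction can kill these mice. Fast all groups for 2-4 hours, starting with two, before one daily 5-minute session, and monitor body condition each day.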